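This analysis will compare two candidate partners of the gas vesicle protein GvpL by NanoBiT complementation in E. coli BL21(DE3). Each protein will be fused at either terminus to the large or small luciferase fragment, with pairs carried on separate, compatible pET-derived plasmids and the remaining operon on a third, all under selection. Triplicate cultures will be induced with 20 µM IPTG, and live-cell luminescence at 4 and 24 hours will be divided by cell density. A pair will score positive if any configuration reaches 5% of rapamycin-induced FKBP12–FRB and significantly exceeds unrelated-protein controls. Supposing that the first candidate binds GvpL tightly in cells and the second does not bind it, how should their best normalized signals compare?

Tight binding will hold the two luciferase fragments together and restore activity. The fragments have very weak affinity for each other, so a nonbinding pair should give only the background from chance encounters. Dividing by cell density will correct for differences in growth.

A fusion that is poorly expressed would also be dark, which could in principle hide a real partner. However, each pair will be tested in eight arrangements of terminus and fragment, at two times, and only one has to work. Tag-related failures usually affect particular constructs, while selection maintains the plasmids and mild induction limits aggregation. Losing the first candidate would require every geometrically suitable arrangement to fail, and nothing here suggests that. Poor expression of the second would leave it negative, as it should be.

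The first candidate's best normalized signal should therefore be clearly higher, significantly exceeding the unrelated-protein controls and most likely passing 5% of the FKBP12–FRB reference. The second should stay near the unrelated-protein background and score negative.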